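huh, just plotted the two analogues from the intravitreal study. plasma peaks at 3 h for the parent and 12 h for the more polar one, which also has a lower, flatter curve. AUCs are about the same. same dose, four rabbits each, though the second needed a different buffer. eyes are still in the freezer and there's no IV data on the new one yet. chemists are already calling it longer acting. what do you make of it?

My best bet is that the polar analogue does leave the eye more slowly, since polarity tends to reduce escape across the retina. A later, lower peak with similar AUC fits, but "longer acting" is premature.

It could leave the vitreous just as quickly and spend longer in transit to blood. Only some drugs show that delay, so check against vitreous levels. The buffer could also have changed solubility and created a small depot. Alternatively, a larger systemic distribution volume could flatten the curve without changing AUC.

Assay the frozen eyes first, including vitreous supernatant, any pellet and retina/choroid. More dissolved analogue at matched times supports retention, while drug concentrated in the pellet suggests precipitation. Similar, measurable vitreous levels point to transit or systemic distribution. Meanwhile, check that all four rabbits show the shift, and spike each formulation into blank vitreous at 37°C.

If it's still ambiguous, run an IV arm and compare both in one buffer. Longer action also needs free concentrations to stay above the effective level for longer.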